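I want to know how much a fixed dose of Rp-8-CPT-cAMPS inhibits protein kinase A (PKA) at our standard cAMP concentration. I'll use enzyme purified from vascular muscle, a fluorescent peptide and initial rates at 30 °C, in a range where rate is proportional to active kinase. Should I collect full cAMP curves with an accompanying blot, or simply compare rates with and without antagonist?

Best answer: Judging an inhibitor from one stimulus and one readout can mislead when the readout tops out before the enzyme does. That probably happens in intact vascular muscle, where different outputs have different reserves. There, this antagonist abolishes analog-evoked phosphorylation and trims prostaglandin-evoked phosphorylation, while maximal suppression of calcium signals looks untouched.

Such masking requires a saturated step between kinase and measurement, and your assay has none. If active PKA halves, your rate halves. Your cAMP may compete with the antagonist, but that is part of the true inhibition at the concentration you care about.

Take the simple comparison. Run your usual replicates, subtract the rate without cAMP, and report inhibition as one minus the ratio of the inhibited to the uninhibited increase, stating both concentrations.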